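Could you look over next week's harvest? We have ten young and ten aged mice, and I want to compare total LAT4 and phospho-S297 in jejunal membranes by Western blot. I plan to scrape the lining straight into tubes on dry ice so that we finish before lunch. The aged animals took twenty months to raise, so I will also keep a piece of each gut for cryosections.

Change the harvest to isolated villi before using those animals. Scrapings can yield badly degraded LAT4 despite prompt freezing, probably because torn cells meet digestive enzymes. Your sections are no dependable backup, since the established phospho-S297 antibody fails on cryosections.

1. Rehearse on spare mice. The extent of the loss is poorly defined, so check full-length signal and fragments yourself, preferably with a knockout control.
2. Use ice-cold PBS lacking calcium and magnesium, with protease and phosphatase inhibitors from collection through lysis.
3. Open the jejunum, lift off the mucus gently and give 1–2 cm pieces three vigorous 10-second washes, each in 20 mL. Cleaning before lysis matters most.
4. Rotate for 30 minutes in cold PBS with 2 mM EDTA. Replace the liquid and collect villi after five gentle inversions, then again after 15 vigorous ones in fresh PBS.
5. Pellet at about 400 × g for five minutes, rinse, sonicate and prepare your membranes.

Allow the extra time, because phosphorylation differences can still be detected after this slower harvest.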